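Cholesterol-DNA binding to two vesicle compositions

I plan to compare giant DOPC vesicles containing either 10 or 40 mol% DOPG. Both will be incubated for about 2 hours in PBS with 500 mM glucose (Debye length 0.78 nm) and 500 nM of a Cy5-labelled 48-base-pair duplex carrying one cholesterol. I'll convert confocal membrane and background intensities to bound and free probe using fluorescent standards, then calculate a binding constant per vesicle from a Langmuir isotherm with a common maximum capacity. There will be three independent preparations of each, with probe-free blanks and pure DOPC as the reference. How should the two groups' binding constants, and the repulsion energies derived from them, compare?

Cholesterol supplies about the same insertion energy in both fluid membranes, while DOPG adds repulsion of the DNA. A Debye length of 0.78 nm might seem to abolish that repulsion, but the anchor holds the nearest phosphates within roughly that distance. Rough Gouy–Chapman estimates give surface potentials of −25 mV at 10% DOPG and −70 mV at 40%, somewhat less with sodium binding. Even one or two effective charges near the surface would therefore make a measurable difference.

The common capacity matters most near saturation, where small intensity errors produce large errors in K. Erasing the difference would require both groups to lie near that ceiling, which is unlikely given the repulsion at 40%. Capacity should otherwise be similar for the same duplex on similar bilayers, and its value largely cancels from ratios at low occupancy. Probe depletion is already handled by measuring free probe.

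The association constants should rank DOPC highest, then 10% DOPG, then 40%, with dissociation constants in reverse order. The repulsion energy, kT ln(K for DOPC divided by K for the mixture), should be positive for both and larger at 40%, roughly two to three times as large, because surface potential rises less than proportionally with charge.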